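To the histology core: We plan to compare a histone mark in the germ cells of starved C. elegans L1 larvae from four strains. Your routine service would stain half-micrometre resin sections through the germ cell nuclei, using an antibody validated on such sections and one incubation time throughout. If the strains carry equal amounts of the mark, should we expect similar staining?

Yes. Giving several strains one timed treatment can be risky when a reagent has to cross an outer covering, because the least permeable sample then appears to hold the least target. That is a concern with whole L1s opened by pronase. Some strains are ready in 7 minutes and others need 15–30, so each tube must be stopped when fragments and single cells start increasing.

For that problem to arise, however, the body wall must lie between antibody and antigen. Your sections pass through the nuclei themselves, so the knife exposes the target equally in every strain.

Send the samples as planned. We will use the routine incubation for all four and image them at identical settings. Expect similar staining, within ordinary variation between animals.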